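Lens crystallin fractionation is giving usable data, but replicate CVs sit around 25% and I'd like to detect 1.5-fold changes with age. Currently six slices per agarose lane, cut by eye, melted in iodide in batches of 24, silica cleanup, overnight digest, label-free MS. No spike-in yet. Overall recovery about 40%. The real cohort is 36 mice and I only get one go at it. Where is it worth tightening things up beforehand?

I'd put the effort into a spike-in, reproducible slicing, a controlled melt and balanced batches. You are already close: at 25% total CV, about seven mice per group gives 80% power for a 1.5-fold change in a single comparison. If that 25% is purely technical and biological variation is similar, you need about 13, and more with multiple testing. Two or three age groups are therefore much safer than six.

Add a fixed amount of a foreign protein to every slice before melting, so it tracks cleanup and digestion, and add standard peptides before injection to track the MS. A 15N-labelled crystallin would mimic your losses better, if you can get one. A 40% recovery is fine only if it is steady across tubes and ages.

Cutting by eye is my first suspect for the scatter. Load equal protein and use a fixed template aligned to markers, with cuts between the bands. Crystallin modifications shift mobility with age, so analyse each protein's total across the lane as well as its distribution. Old lenses also contain more insoluble protein, so keep the pellets, or insolubilisation will look like reduced abundance.

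If your melt has no reductant, add fresh 1% DTT before heating, unless you are measuring disulfides. Protein heated in iodide tends to bind silica and stay there, possibly through oxidative crosslinking, and DTT in the eluent alone won't rescue it. Bringing the melt just below pH 5 also modestly helps proteins under about 25 kDa, which includes many crystallins. Standardise the melt time, temperature and iodide-to-gel ratio, staggering tubes so none waits longer. Use fresh iodide protected from light, because iodine can modify residues and confound age-related oxidation. Fix the digestion time too, since deamidation accumulates overnight.

Your 216 slices make nine batches of four mice. Keep each mouse's slices together, balance ages across gels and batches, and include batch in the model. Better still, run twelve batches of three mice plus a pooled reference lane. Randomise injection order and inject a pooled QC about every ten runs.

Beforehand, rehearse with spare young and old lenses. Compare about six replicates each of whole lanes, aliquots of one melt and repeat injections to see where the variation enters. Include melts with and without DTT, since better recovery may or may not tighten your CVs. If slicing still dominates, sum adjacent slices. Finally, freeze half of every cohort lysate, which buys you a second go.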